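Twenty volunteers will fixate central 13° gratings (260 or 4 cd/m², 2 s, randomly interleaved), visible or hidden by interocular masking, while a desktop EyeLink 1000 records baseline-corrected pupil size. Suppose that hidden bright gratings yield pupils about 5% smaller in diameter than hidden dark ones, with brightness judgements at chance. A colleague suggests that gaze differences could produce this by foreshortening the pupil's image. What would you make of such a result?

I'll start with how much rotation my colleague's explanation needs. Foreshortening shrinks one axis of the pupil's image roughly with the cosine of the viewing angle, so a 5% reduction takes about 18° from a head-on view, or about 25° if diameter is derived from area. A desktop camera already looks from below, which steepens the dependence, but I still estimate only roughly 0.3–0.6% per degree. Gaze would have to differ systematically by something like 8° or more between conditions. People fixating central, randomly interleaved gratings that they cannot tell apart should differ by a fraction of a degree on average, and the recorded gaze can confirm that.

Could the display alter the measurement directly? The tracker uses its own infrared illumination, so visible screen light should barely affect the pupil outline. Any mirrors or dichoptic optics impose the same scaling on both conditions, which drops out of a percentage change.

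The mask also does something besides hiding the grating, since its light and flicker drive the pupil. Provided it is the same for bright and dark trials, though, it can shift or compress both responses without creating the difference. Meanwhile, the hidden grating still delivers a 65-fold luminance difference to the retina, easily enough for a 5% effect within two seconds.

I would read the result as a real pupillary response to luminance that the volunteers could not report, with foreshortening far too small to explain it. The ordinary subcortical light reflex is sufficient, so it need not imply unconscious cortical processing of brightness.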